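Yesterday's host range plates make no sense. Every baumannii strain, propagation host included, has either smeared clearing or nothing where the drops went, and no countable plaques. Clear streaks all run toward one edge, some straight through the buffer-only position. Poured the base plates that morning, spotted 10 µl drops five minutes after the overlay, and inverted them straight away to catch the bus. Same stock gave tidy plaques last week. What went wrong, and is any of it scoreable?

Your drops almost certainly ran before they had soaked in. Fresh base plates are wet, five minutes is barely enough for an overlay to set, and inverting sent the liquid across the lawn. Streaks heading to one edge through the buffer position are the giveaway, and there's little reason to suspect the stock.

I wouldn't score any of it. Blank positions may simply have lost their drops, and smears can't be assigned to a dilution. If a plate carried only one phage, clearing is a hint worth following up, but concentrated lysate can kill a lawn without productive infection.

For the repeat:

- Pour the bases a day or two ahead, or dry them with lids ajar in the cabinet for about 30 minutes. Use them at room temperature.
- Mix 100 µl of fresh culture with 3 to 4 ml of 0.5 to 0.7% top agar at about 48°C, and let it set on a level surface for 20 to 30 minutes.
- Spot 3 to 5 µl of each tenfold dilution, well spaced, keeping the buffer spot and propagation host as controls.
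- Leave the plates undisturbed until the drops have vanished, usually 15 to 30 minutes, and only then invert them.

Score a strain as a productive host when you see individual plaques, and divide its titre by that on the propagation host to get the efficiency of plating. Record clearing without plaques and no effect separately. In baumannii, strains giving either result sometimes still support replication in broth. Before calling one resistant, grow it with about 10^4 PFU/ml for three days, transferring 1:100 daily, then titre on your propagation host alongside phage-only and bacteria-only controls. The transfers dilute out phage that isn't replicating.

If properly dried plates still smear, check whether the overlay itself is sliding, and remake the top agar if so. If the spots are tidy but the propagation host has few plaques, make fresh dilutions and retitre the stock.

Next time you have a bus to catch, carry the plates level and incubate them lid up, which is usually fine with dry bases. You can also get ahead by making the dilutions in SM buffer the day before and refrigerating them.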